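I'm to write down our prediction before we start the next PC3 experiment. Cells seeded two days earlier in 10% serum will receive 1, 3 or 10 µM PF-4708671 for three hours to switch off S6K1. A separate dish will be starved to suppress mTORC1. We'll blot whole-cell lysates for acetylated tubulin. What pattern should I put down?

Any easy prediction treats the drug as subtracting one activity from an otherwise unchanged protein. Yet activity, modification and location are interdependent, and hitting one can shift the rest. I remember the equine viral protein Rev, where a mutation against self-association also spoils nuclear localization, so failed RNA export gets blamed on the wrong defect.

If inhibited S6K1 is likewise altered or misplaced, it could behave as though it were missing, and I would overrate catalysis.

The particular fact I need is that PF-4708671 leaves S6K1 inactive with Thr389 hyperphosphorylated, while stress leaves it inactive with that site bare. The bare, cytoplasmic form may be what sustains acetylation, though that's only a model. So I can assume neither a stress mimic nor spared non-catalytic functions. I'll predict that acetylation falls with dose, by an amount we must measure, and probably rises with starvation. I'll add matched vehicle, normalise to total α-tubulin, and probe for phospho-Thr389, judging inhibition by phospho-S6.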